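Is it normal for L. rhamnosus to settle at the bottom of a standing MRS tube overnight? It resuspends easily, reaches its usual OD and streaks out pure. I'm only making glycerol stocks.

Yes, that's normal. L. rhamnosus is nonmotile, so in a standing tube the cells and short chains sink into a soft, off-white sediment, often leaving clearer broth above. With easy resuspension, the usual OD and a pure streak, you can go ahead and make your stocks.

Use a fresh overnight culture, around 16 to 18 hours old, since prolonged time in acidic spent MRS can reduce viability. Resuspend it fully, then mix 500 µL with 500 µL of sterile 40 to 50% glycerol in a labelled cryovial, giving 20 to 25% final. Mix until no layers remain and put it straight into the -80 °C freezer. Controlled cooling isn't needed.

If you want denser stocks, or the culture has stood longer than planned, spin it at about 4,000 g for 10 minutes and resuspend in a fifth of the volume of fresh MRS with 20% glycerol. This also removes most of the acid.

Make several vials and keep one as an untouched master, ideally in another freezer. To start a culture, scrape the frozen surface with a sterile loop and return the vial before it thaws.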